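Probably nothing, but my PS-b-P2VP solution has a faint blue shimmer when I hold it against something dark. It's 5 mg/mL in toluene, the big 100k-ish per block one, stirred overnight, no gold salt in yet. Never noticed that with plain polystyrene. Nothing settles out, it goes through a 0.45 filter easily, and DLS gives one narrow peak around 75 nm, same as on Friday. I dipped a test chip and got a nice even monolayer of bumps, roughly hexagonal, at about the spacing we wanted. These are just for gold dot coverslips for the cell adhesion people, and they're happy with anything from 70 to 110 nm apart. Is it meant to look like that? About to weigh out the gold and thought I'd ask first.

Yes, it's meant to look like that. Toluene is a poor solvent for P2VP, so the chains form micelles, which are big enough to scatter noticeably, especially blue light. Plain polystyrene dissolves as individual coils and scatters much less. Your stable DLS peak and test chip both say the solution is good, so go ahead.

1. Aim for about 0.3 to 0.5 gold per pyridine unit. With equal blocks at 5 mg/mL, that is about 2.8 to 4.7 mg of chloroauric acid trihydrate per mL.
2. Weigh it quickly with a glass or plastic spatula, since it picks up water and attacks metal.
3. Stir tightly capped in the dark for at least 24 hours, until the crystals have gone. The solution should turn clear yellow, and the shimmer may remain.
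4. Filter through PTFE and dip one coverslip at the same speed as before. Check it after the plasma step, since loading can shift the spacing a little. Faster withdrawal generally brings the dots closer together if you need to adjust it.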